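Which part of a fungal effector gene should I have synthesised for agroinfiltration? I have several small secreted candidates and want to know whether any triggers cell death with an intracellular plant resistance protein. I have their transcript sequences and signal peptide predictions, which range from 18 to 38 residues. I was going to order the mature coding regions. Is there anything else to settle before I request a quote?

**Best answer:** Order each spliced coding sequence whole, from start to stop, and derive shorter forms by PCR.

The mature region is only a prediction. When the software puts cleavage too far downstream, you can lose residues that the protein needs, and a real effector looks inactive. A slightly longer form, or even the uncut protein, may respond strongly. Other effectors fail when uncut, so test both full-length and predicted mature forms for every candidate.

Run a second predictor too. Where the two disagree, or the peptide exceeds roughly 30 residues, add deletions every five or six residues from about 20, along with the alternative site. For your longest, try removing 20, 26, 32 and 38. Removing k residues means placing ATG before nucleotide 3k + 1.

Infiltrate them in a common backbone, with and without the resistance gene, and include a known recognised pair. One form giving repeatable necrosis that requires that gene is evidence of recognition. These failures are documented for too few effectors to give you odds, so check each candidate and retest negatives in resistant and susceptible host lines if you can.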